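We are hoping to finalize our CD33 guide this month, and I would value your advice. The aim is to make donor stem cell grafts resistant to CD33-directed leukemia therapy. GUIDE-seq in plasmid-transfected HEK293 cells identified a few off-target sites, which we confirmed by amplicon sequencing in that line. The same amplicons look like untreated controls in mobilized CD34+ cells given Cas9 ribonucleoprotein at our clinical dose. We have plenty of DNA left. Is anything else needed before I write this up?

Yes, use that DNA to test computationally predicted sites. Your negatives show that the HEK293 hits are undetectable in the graft, but other loci could still be measurably edited. GUIDE-seq can overlook uncommon cuts, and heavier Cas9 exposure in another cell type does not guarantee finding the sites your cells favor.

Run COSMID across the genome with a ceiling of three mismatches in the 19 bases adjoining the PAM. Join those candidates to your existing ones, which will probably give you dozens. Do not prescreen them in HEK293 cells, because a site at background there can be edited in the graft. Deep-sequence them all in treated and matched untreated CD34+ DNA, then verify borderline signals with independent donors.

Should any prove real, retest them after editing with high-fidelity Cas9, making sure that CD33 disruption and viability are maintained.

In the write-up, list your candidate sources, the number assayed with each enzyme and the detection limit. Data on the frequency of these misses are scarce, and even this check leaves unlisted sites and large rearrangements unexamined.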